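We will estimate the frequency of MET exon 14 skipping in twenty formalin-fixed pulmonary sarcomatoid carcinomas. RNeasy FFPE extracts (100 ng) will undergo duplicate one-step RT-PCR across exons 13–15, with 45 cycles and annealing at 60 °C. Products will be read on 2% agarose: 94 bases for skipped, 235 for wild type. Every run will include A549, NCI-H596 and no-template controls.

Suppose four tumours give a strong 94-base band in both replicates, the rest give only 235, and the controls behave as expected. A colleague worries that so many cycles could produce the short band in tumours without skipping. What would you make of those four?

I first ask what could make a band of that size. The gel shows only DNA length and amount, and the gap between 235 and 94 is 141 bases, exactly the length of exon 14. Extra cycles amplify whatever template exists, but they do not readily make that precise deletion. Genomic DNA would give a much longer product because of the introns.

Could it be primer dimer, mispriming or carry-over? Dimers are usually shorter, and these artefacts should also turn up in the no-template wells, A549 or the other tumours. They would have to strike the same four samples twice, strongly, while sparing everything else. That seems unlikely.

The better version of your colleague's worry is that wild-type cells may make a trace of skipped transcript. Formalin fragmentation favours a 94-base target over a 235-base one, and 45 cycles can bring a rare template up to plateau, so brightness is not a measure of abundance. A549 alone would not exclude this, since its RNA is presumably intact. But if background splicing were enough, I would expect faint or sporadic short bands across the other fixed tumours. Instead, sixteen give only the long product under the same conditions. The four would need to be drastically more degraded than the rest, yet retain enough rare template to amplify strongly twice. A 235-base band alongside the short one would weaken that explanation further, although its absence would not make a call false.

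I would read those four as true MET exon 14 skipping cases, giving 4 of 20, or 20%, with an exact 95% interval of roughly 6 to 44%. That is plausible for sarcomatoid carcinoma, in which this alteration is enriched. Sequencing the short product would document the exon 13–15 junction, but the cycle number gives me no good reason to discount these calls.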